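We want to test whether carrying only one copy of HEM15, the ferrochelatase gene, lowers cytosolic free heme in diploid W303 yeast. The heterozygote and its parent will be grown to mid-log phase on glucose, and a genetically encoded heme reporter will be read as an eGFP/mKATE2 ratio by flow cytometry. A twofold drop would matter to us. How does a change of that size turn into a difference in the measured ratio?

Bound heme quenches eGFP while leaving mKATE2 largely unchanged. If a fraction f of the sensor is bound, the ratio is R = (1 − f)R_empty + fR_full. Rearranging gives f = (R − R_empty)/(R_full − R_empty). Measure these limits in each strain, using heme-depleted cells and permeabilized, hemin-saturated cells.

For simple equilibrium binding, f = H/(K + H), where H is free heme and K is the dissociation constant. Halving H changes f to f/(2 − f). The signal therefore depends on starting occupancy, which depends on both sensor and strain.

In S288C derivatives, defective HAP1 leaves free heme high enough to fill 20-50% of HS1-M7A. Halving heme would take 40% to 25%, which explains that sensor's popularity. W303 has functional Hap1 and much less free heme, despite ample total heme. There, M7A starting at 4% would fall to 2%, a change easily lost in noise. The higher-affinity HS1, starting near 70%, would fall to about 54%, roughly eight times as far.

So plan on HS1. These changes are calculated, and the W303 baselines are only loosely established. Measure both sensors in the parent, insert your own values of f, and confirm that the predicted drop exceeds replicate scatter.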